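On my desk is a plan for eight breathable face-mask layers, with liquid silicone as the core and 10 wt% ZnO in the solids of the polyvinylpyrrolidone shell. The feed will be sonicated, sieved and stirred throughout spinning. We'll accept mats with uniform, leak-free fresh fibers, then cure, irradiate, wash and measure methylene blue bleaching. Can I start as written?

Clumps blocking the needle are the obvious fear, but the sieved, stirred feed takes care of that. I'm less comfortable with accepting a half-made object as proof of a finished one. Whatever goes wrong in the remaining stages is invisible at that point, so the error runs toward optimism. Parasitologists face this when drug-arrested Leishmania still glow and look alive, although their cultures mostly fail to start growing again.

My equivalent of the glow is a tidy fiber held together by its shell. Bleaching wouldn't expose a failure either, because a sealed sheet can bleach dye well. I could report eight successful mask layers without one passing air.

In fact, this recipe can produce just such a film once the shell is gone, though only around 1 wt% ZnO stays behind. The particles may keep the silicone from setting properly. So the ZnO comes out of the feed. I'll cure for 24 hours at 100 °C, give three ethanol rinses, and graft afterward in 0.1–0.35 mg/mL ZnO in isopropanol (365 nm, 5 mW/cm², two hours). Airflow gets measured on the finished layers before I open the dye.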